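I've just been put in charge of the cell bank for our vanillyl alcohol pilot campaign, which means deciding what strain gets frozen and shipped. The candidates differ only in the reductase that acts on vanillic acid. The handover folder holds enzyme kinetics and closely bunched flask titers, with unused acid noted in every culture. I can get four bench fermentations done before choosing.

Unused acid can mean too much reductase activity as well as too little, because surplus aldehyde hurts cells and gets reoxidized. Flasks, with their lower flux, can hide this, so my best pilot strain might look mediocre here.

I'll set acid aside, keep healthy strains with roughly wild-type titers, and work out v = kcat × S/(Km + S) across likely substrate concentrations. My vessels get wild type, the leading producer, the very slowest keeper and one covering the biggest activity gap. Slow winners are thinly documented, so I'll bank on fermenter performance, pending a repeat.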